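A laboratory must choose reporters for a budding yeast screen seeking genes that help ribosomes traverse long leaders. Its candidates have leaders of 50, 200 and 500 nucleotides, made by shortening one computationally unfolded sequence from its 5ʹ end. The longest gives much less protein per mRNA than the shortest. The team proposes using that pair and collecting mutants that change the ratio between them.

Question 1. Would the hits necessarily affect how ribosomes cope with distance?

No. Designing against folding can enrich cytosine-rich motifs that repress initiation, and the long reporter would contain more copies. Mutants could shift the ratio by altering that repression. The reporters also differ beside the cap, so hits could affect recruitment.

Question 2. What should the team do before screening?

It should count motifs in each leader and rebuild the pair with known repressive motifs and upstream start codons excluded throughout. Both reporters need the same first 45 or so nucleotides and the same start codon context, with unpaired sequence added between. The team should then verify transcript starts and remeasure protein per mRNA.

Question 3. If the rebuilt pair differs only twofold, should the team return to the original for its wider range?

No, because the extra range probably reflects sequence effects. About twofold is a reasonable expectation under normal growth, although it is not established across reporters. The team should check it with an independently designed long leader and plan a screen sensitive enough for the smaller difference.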